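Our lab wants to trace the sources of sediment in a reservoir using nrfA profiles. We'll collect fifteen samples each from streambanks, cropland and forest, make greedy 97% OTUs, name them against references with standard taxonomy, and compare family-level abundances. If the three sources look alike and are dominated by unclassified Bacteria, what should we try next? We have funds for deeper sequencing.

Best answer: Before spending them, look at how your fingerprint sorts genes into bins defined by organismal descent. If the gene has descended differently, those bins mix unlike sequences. Meanwhile, sequences with close matches in several bins probably fail to win enough votes for any, and land together in the remainder.

For nrfA, one clade can cross phyla and one family can hold several clades. Soils with different gene populations could therefore give similar profiles, and you might abandon a usable tracer. Extra reads would enter the same bins.

Reanalyse first. Give each reference copy a clade from a protein tree, marking uncertain ones unassigned, and attach it to every rank, from `CladeX_Bacteria` to `CladeX_Genus`. Summarise by clade and deepest supported taxon, so that a family's different clades stay apart.

Also rebuild the OTUs with OptiClust at 97%. Greedy clustering can obscure differences in this gene, and tightening it to 98% may only multiply OTUs. Test the full table over about ten rarefactions. If processing was hiding real differences, the sources should now separate consistently.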